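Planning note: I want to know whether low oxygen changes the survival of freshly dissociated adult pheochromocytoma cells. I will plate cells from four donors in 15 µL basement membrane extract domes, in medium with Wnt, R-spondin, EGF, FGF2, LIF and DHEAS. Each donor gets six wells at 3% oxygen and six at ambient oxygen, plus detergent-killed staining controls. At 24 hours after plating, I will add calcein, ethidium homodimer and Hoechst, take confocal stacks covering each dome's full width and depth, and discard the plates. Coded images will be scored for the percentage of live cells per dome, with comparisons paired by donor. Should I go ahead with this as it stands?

Let's start with what the medium might do besides keeping the cells going. The growth factors and DHEAS could influence differentiation or favour particular populations over weeks, but 24 hours leaves little time for overgrowth in such slowly dividing material. They may also support survival, though they are identical in both arms and simply define the conditions under which we test oxygen. These cells release catecholamines, which can oxidize to toxic products. If lower oxygen reduces that damage, it is still an effect of oxygen on survival in this culture, and we are not claiming a mechanism.

The dome adds a diffusion barrier, so the cells may see less oxygen than the incubator supplies. At 15 µL the distances are short, and a few hours of equilibration still leaves most of the day at different oxygen levels. Imaging the full width and depth keeps us from sampling only a favourable rim. The matrix also holds dead cells in place, so we are unlikely to lose them selectively before counting.

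Then we have the stains. Calcein can be pumped out of living cells, but Hoechst and ethidium still distinguish a nucleated cell with an intact membrane from a dead one, and the detergent controls show whether ethidium reaches cells within the gel. Dye toxicity and laser damage have little time to act in a terminal measurement. The same goes for brief reoxygenation during staining.

Dissociation will kill some cells and carry over some stroma, but each donor's suspension feeds both arms, and pairing accounts for that starting mixture. Coding protects the scoring. Four donors may miss a small effect, with the six wells improving each donor's estimate without adding independent replicates.

We are left with no risk likely to distort this comparison of 24-hour viability in the dissociated tumour cells, so we can run it as written.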